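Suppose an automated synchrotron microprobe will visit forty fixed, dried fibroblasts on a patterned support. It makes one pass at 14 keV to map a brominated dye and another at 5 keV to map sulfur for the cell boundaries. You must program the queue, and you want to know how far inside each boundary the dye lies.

**Which pass belongs first?**
The dye pass. This order works, though it is not proven better.

**Why not begin with the boundaries?**
Fixed, dried HeLa cells can appear to shrink during 5 keV mapping. If fibroblasts do too, surface dye mapped afterwards could look internal, even with perfect stage alignment.

**Will that happen on this instrument?**
Results vary among labs, so compare on-stage photographs of scanned and unexposed spare cells before and after mapping. Unless the cells keep their size, queue 5 keV last.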